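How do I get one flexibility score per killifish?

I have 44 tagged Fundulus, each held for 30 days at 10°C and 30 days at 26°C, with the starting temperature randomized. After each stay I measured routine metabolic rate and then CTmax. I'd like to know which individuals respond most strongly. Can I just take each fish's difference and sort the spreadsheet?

Check sequence first. A month after cooling, previously warmed and heat-tested killifish can retain about a degree of extra CTmax and have lower metabolism. Cold history seems to fade, so randomizing won't cancel this.

Fit `trait ~ temperature * order + log(mass) + sex + (1 | fish)`, logging metabolism, and get confidence intervals for the order contrast at 10°C and 26°C separately. A gap only at 10°C suggests warm carryover, though time effects remain possible. If you see it, take the mean response from first-period data. Sort fish within their order groups, and next time run everyone cold first.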